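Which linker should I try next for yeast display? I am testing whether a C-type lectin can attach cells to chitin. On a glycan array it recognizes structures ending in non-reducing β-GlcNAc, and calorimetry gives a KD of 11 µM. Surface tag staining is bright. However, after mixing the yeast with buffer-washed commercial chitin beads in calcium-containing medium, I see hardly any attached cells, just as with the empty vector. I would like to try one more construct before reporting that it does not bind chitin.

Washing the beads and adding cells is the standard procedure, but it assumes that your protein can bind along a chitin chain. Yours needs the non-reducing end. There is only one per long chain, and it may be packed inside the material. At 11 µM, a cell needs several bonds at its contact patch, and bright display cannot provide them if the ligand is out of reach.

Before recloning, partially digest the beads with chitinase. This can make the difference between bare and heavily covered beads.

1. Remove the storage liquid by washing, and put aside undigested beads as your comparison.
2. Expose the others to combined endo- and exochitinases, for example from Trichoderma viride. Cleavage within chains generates fresh ends.
3. Explore 0.1–1 mg/mL enzyme at pH 6 and 25 °C for 15, 60 and 240 minutes. These are unvalidated starting values. Use the least digestion that clearly resolves your two strains and preserves the beads.
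4. Rinse extensively, because micromolar GlcNAc or diacetylchitobiose left behind can compete.
5. Stain the yeast fluorescently and suspend them in binding medium with 10 mM CaCl₂. Combine cells and beads 3:1, pairing each strain with each bead preparation.
6. To 200 µL of mixture, add 1 mL medium, invert and wait two minutes. Invert again, allow ten seconds for settling, and draw off the supernatant. Do this wash twice in total.
7. Score attached/(attached + free) in about ten comparable fields per condition. This describes only the cells remaining after washing.

Look for dense coverage solely with lectin yeast on digested beads, and check that free GlcNAc inhibits it. Small yeast clumps are not bead adhesion. If they depend on calcium, 25 mM EDTA should break them up in a separate aliquot.

The explanation is inferred, and experience extends to just one lectin and bead source, so your four-way comparison is the real test.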